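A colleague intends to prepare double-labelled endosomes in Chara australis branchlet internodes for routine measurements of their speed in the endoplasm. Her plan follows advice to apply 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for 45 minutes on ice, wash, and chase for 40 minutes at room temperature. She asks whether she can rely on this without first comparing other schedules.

Yes, she can, because these are the very cells and dyes for which the recipe is established. It gives detectable FM4-64 in more than nine of every ten Alexa-positive endosomes, whereas a ten minute warm pulse manages fewer than six. Whether the cold or the extra time deserves the credit is unresolved, but she needs only the double labelling. Matched warm loads would become necessary if she wanted to draw conclusions from single-labelled endosomes. For this job, she should follow the recipe as written and state the loading conditions with her speeds.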